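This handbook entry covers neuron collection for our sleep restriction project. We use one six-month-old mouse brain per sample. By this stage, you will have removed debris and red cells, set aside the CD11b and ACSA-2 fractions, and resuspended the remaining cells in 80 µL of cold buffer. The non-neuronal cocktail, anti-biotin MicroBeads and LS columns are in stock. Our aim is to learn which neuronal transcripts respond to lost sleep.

1. Pilot the cocktail separation and compare Pecam1 and Olig2 with Tubb3, because endothelium and oligodendrocytes slip through in some laboratories but not others.
2. If Pecam1 persists, include 10 µL of CD31 MicroBeads with the anti-biotin beads so the column retains endothelium.
3. If Olig2 persists, try anti-O4 beads before the cocktail to remove oligodendrocytes.
4. Retest against an aliquot given no extra beads, since neither remedy is well established.
5. Quantify cells and RNA. Standard libraries need around 100 ng, so switch every compared fraction to one low-input kit if you fall short.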